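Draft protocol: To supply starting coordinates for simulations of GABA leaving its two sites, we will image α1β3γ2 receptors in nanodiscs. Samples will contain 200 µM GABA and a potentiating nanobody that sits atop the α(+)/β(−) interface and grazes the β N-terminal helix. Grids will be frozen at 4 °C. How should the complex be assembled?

Comments: Direct competition is not a concern, since GABA binds at other interfaces. However, the mixture includes a partner that favours the closed form of a site that must be open to fill. If such a partner arrives first, it may secure the lid over nothing.

Here the nanobody apparently tilts the β subunit it grazes, closing loop C on that subunit's far face. You could end up simulating the departure of a ligand that your map never supported.

The evidence is thin, but a distant potentiator added ahead of GABA can probably keep the contacted subunit's pocket shut and empty, even at 200 µM. Amend the protocol as follows.

1. Preincubate with GABA, then add nanobody, recording both times.
2. Refine without symmetry, and copy no ligands from a template.
3. Choose a contour that shows strong GABA density at the uncontacted site.
4. Inspect the contacted site at that level, confirming comparable side-chain detail, before building its GABA.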